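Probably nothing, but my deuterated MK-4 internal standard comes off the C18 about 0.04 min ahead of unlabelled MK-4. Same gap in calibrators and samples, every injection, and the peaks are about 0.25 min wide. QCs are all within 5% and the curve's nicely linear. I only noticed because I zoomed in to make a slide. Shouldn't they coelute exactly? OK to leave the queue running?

Yes, leave it running. Deuterated standards commonly elute slightly ahead of their unlabelled partners on C18. Bonds to deuterium are effectively a little shorter and less polarisable than bonds to hydrogen, so the labelled molecule is retained slightly less. A steady 0.04 min lead is an ordinary isotope effect.

The only reason to care about such a gap is that the two compounds could experience different ion suppression if something from the matrix eluted sharply across one of them. Yours are separated by about a sixth of a peak width, so they overlap heavily and see nearly the same conditions in the source. With the same offset in calibrators and samples, and QCs within 5%, nothing here suggests a problem or calls for reinjection.

When you process the batch, give each compound its own expected retention time and make sure the integration windows cover both peaks fully, as they almost certainly do already. I wouldn't alter the gradient to force them together. Note the usual offset in the method so the next person who zooms in knows it's expected, and only revisit it if internal standard areas drop markedly in a new matrix or QCs begin to drift.

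For the slide, a caption such as "The internal standard elutes 0.04 min earlier owing to the deuterium isotope effect" will answer the question before anyone asks.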